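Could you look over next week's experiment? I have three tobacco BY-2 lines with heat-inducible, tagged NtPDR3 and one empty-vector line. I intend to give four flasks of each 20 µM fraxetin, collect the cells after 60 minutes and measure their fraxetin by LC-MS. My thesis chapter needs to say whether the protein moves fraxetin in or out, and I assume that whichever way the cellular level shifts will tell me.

Measure fraxetin together with its glycosides, and do so in the medium as well as the cells. Your controls will glycosylate over half the compound within the hour. Exporting cells should store about fivefold less glycoside, yet their free fraxetin can rise, so your present design could have you writing up an exporter as an importer.

1. Compare fed and unfed cells to locate conjugates, looking for gains of 162.053 Da per hexose.
2. Equalise cell densities and heat all four lines identically before feeding.
3. Filter at 60 minutes and freeze both fractions immediately. Extract the cells in acidified methanol.
4. Quantify parent and conjugates, calibrating glycosides against fraxin.
5. Total the moles in cells (C) and medium (M). Calculate retention as C/(C + M), and check (C + M)/amount added, since uneven losses can imitate transport.

Weaker conjugation would lower retention too, so seek independent support, such as reduced coumarin secretion from iron-deficient plants with NtPDR3 silenced. If your three lines retain less and leave more in the medium at comparable recovery, write that export is the likely direction.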